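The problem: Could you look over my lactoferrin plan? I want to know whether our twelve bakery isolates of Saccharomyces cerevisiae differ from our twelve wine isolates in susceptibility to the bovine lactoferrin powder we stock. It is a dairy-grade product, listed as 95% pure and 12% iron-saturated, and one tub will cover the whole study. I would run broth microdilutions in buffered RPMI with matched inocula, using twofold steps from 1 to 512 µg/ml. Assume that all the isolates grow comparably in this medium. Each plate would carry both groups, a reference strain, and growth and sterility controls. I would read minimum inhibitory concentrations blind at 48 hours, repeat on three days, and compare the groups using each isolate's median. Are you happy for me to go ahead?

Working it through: The comparison is between bakery and wine isolates exposed to one stocked powder. The issue is whether anything besides susceptibility to that powder could separate their inhibitory concentrations.

The unspecified 5% is the first candidate, since dairy lactoferrin can contain other antimicrobial proteins or peptide fragments, and the groups might respond differently to them. That would matter for a claim about pure lactoferrin or its mechanism. The stated question concerns the product itself, however, and one tub supplies every well, so any such activity belongs to the thing being tested.

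Iron is the next candidate. More powder brings more bound iron, but at 12% saturation it brings much more unoccupied binding capacity, and RPMI is formulated without added iron. Both groups receive the same amounts at each dose. If one group copes better with iron withholding, that is a real difference in susceptibility under these conditions.

Origin could also bring differences in growth, making slower isolates look more sensitive at a fixed reading time. Comparable growth in this medium and matched inocula remove that explanation, while buffering limits differences in acidification. Plate and day effects cannot readily follow origin because both groups share every plate, with a reference strain to reveal drift. Blind reading deals with expectations about borderline wells.

Bakery and wine yeasts often differ in ancestry and ploidy, but these would be possible explanations for a difference between the two collections and would not invalidate it. Taking each isolate's median correctly gives twelve observations per group, without treating repeat days as extra isolates. Twofold steps could miss a small shift, and some endpoints could exceed the top concentration, but the range is broad and off-scale results would be obvious. Neither would manufacture a group difference.

None of these candidates survives as a reason to alter the design, and confidence is high that it gives a fair comparison of these isolates against this powder. The work should go ahead as written.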